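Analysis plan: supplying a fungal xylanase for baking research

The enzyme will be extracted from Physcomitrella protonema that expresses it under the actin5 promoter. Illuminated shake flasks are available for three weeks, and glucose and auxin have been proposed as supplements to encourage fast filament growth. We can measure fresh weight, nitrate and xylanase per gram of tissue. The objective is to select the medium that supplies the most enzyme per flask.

The default medium will contain no sugar. In illuminated actin5 cultures, 1% glucose or sucrose can cost most of the product within two to three weeks, and glucose is unlikely to repay this in biomass. Filament growth will not be a selection criterion, because sugar and auxin both promote caulonema while affecting product in opposite ways.

Cultures will start at about 100 mg dry weight per litre in Knop medium with microelements and 1 g/L MES, pH 5.5. The primary comparison will be no supplement against 10 µM 1-naphthaleneacetic acid, added early, with at least three flasks each. Any glucose arm will have a sugar-free control for its full duration.

All three measurements will be taken twice weekly until day 21, since a first-week assay can miss the loss. The endpoint will be total yield, calculated as xylanase per gram of fresh weight × harvested fresh weight. We will adopt the condition and day that maximise it.

Our expectations rest on limited evidence, so this time course will establish whether they hold for xylanase.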